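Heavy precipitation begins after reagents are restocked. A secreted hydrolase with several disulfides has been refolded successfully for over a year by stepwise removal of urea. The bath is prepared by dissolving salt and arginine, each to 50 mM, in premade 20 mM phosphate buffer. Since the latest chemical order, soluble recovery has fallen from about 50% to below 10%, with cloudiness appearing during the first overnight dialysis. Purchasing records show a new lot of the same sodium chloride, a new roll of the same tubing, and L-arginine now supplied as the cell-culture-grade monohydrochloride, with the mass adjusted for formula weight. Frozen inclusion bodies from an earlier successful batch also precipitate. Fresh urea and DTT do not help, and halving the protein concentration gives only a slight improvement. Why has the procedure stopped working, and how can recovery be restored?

The change of arginine has almost certainly lowered the bath pH. The formula weight correction implies that the old material was free base, which at 50 mM overwhelms 20 mM phosphate and raises the pH to around 10. The monohydrochloride leaves it near that of the starting buffer. With no adjustment step in the recipe, the refold has probably been running far more alkaline than anyone intended.

High pH promotes the thiol exchange that corrects wrong disulfides, and usually increases the net negative charge that keeps folding intermediates apart. Losing both effects would explain why proven inclusion bodies fail and dilution barely helps.

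To confirm this, make 50 mL of bath with each form of arginine and measure the pH at the same temperature. Then dialyse three small portions of one solubilised stock:

- Use free base at 8.7 g/L, unadjusted, to reproduce the original conditions.
- Use the hydrochloride at 10.5 g/L, titrated with NaOH to match the free base bath.
- Use the hydrochloride unadjusted as the failing control.

The first night should be informative, but compare soluble recovery and specific activity at the end. If the first two both work, pH is the cause and either recipe will do. If only free base works, the likely problem is the roughly 50 mM extra NaCl produced by titration, so omit the recipe's salt to compensate. If no free base is available, leave out the salt and try the hydrochloride at pH 9.5, 10 and 10.5.

Should free base also fail, check the premade phosphate and test thoroughly rinsed tubing from another roll. Adding 1 mM reduced and 0.2 mM oxidised glutathione is a reasonable fallback to assist disulfide exchange.

The simplest permanent fix is to reorder free base and write both the chemical form and the measured bath pH, with its temperature, into the method. Keep the precipitate from failed runs, as it can often be redissolved in urea and DTT and refolded.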